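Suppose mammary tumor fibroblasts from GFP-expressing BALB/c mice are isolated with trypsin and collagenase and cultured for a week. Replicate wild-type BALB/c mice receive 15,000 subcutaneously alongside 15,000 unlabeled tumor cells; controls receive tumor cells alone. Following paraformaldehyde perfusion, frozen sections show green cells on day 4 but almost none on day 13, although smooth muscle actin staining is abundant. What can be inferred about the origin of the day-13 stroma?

A donor fibroblast loses its matrix during digestion, recovers for a week on plastic, then is detached again and waits in a syringe. It lands under the skin without anchorage or a blood supply. These stresses could kill many cells, mostly within hours to a few days. Green cells on day 4 show that some survived, so acute handling injury poorly explains their later disappearance, although culture may have reduced their long-term fitness.

Over the following week, a survivor presents GFP peptides on its MHC class I molecules. GFP is foreign to a wild-type BALB/c mouse, and cytotoxic T cells could arrive between days 4 and 13. Rejection is therefore a serious candidate for the loss, alongside dilution of only 15,000 cells in a growing tumor. Either route, however, leaves a stroma containing few donor cells.

The origin would be misread only if the fibroblast remained and multiplied while going dark. That requires nearly all donor cells to lose a normally constitutive signal within nine days, which is unlikely. Perfusion fixes GFP in place, and the day-4 sections show that fluorescence survives processing.

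The day-13 actin-positive stroma is therefore most likely host-derived, provided the staining lies in stromal cells distinct from the carcinoma. Similar staining in tumor-only controls would support this. The experiment does not establish why the donors vanished, or that resident fibroblasts in an intact tumor are normally replaced. Testing whether injected fibroblasts can persist without rejection requires GFP-tolerant hosts, ideally with total donor cell counts or PCR for the transgene.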